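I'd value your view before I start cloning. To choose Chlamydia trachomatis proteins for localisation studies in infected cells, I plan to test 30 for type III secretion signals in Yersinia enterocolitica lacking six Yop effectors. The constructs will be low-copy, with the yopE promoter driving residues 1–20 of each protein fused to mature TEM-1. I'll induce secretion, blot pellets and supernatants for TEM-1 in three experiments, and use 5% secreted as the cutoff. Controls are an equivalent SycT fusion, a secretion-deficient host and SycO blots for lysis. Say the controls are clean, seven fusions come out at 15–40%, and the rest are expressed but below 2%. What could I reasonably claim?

Type III signals usually lie in roughly the first 20 residues and are often recognised across species. Mature TEM-1 lacks its own Sec signal peptide, so export depends on what you attach to it. Could leaky cells account for 15–40% in the supernatant? That much lysis would also release SycO, and your SycT fusion and secretion-deficient host cover nonspecific export. With those clean, I'd believe the result, especially as nothing sits near your 5% cutoff.

So you could claim that seven of the 30 proteins have N-termini sufficient to direct type III secretion of a reporter in Yersinia, making them good candidate Chlamydia substrates. For the other 23, I'd write that no signal was detected in residues 1–20 under these conditions, since some substrates need more sequence or a chaperone. Whether the native proteins leave the bacteria during infection is what your localisation work will address. I'd go ahead with the cloning and take those seven forward.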